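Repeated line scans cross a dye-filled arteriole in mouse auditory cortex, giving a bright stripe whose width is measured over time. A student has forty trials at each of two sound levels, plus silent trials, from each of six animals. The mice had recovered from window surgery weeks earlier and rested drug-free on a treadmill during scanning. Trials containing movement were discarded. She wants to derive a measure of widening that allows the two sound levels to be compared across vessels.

Use ordinary percentage dilation. Stripe width tracks diameter, averaging trials reduces random fluctuations, subtracting baseline isolates the response, and dividing by baseline scales for vessel size. This gives 100 × (peak − baseline) / baseline, compared between sound levels within each mouse.

The measure misleads when chlorprothixene suppresses dilation behind normal-looking wide-field calcium, in which case about 1% isoflurane alone is preferable. These mice were drug-free, so nothing needs changing. Published experience with sedation is inconsistent, and in any preparation you should check that responses stand above the silent trials.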